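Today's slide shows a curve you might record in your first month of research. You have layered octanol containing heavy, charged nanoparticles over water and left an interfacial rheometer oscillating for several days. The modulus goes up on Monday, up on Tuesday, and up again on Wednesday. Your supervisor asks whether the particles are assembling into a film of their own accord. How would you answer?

First, test whether water makes your particles settle. Stand them in dry, partly wet and saturated oil, and in dry oil over your aqueous phase. Match the run's duration, oil depth and cell material, and monitor cloudiness and the concentration still suspended.

Why? Octanol absorbs water, which seems to let particles aggregate and sink. Even an interface that repels them collects a heap, and the rheometer feels it. Single-particle Stokes speeds overlook this, and presaturating may hasten it.

Now multiply the mass concentration lost by oil depth, and divide by 0.6 times particle density times diameter. That estimates your heap in monolayers. If water drives settling, begin with dried oil and keep only readings taken before appreciable buildup. The mechanism rests on indirect evidence, so find your own cutoff.

Last, check attachment by pendant drop at several pH values, against a blank and ideally oppositely charged particles. Falling tension supports adsorption if impurities are excluded. Unchanged tension permits sparse adsorption, but with haze and an endless rise, tell your supervisor it is probably sediment.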